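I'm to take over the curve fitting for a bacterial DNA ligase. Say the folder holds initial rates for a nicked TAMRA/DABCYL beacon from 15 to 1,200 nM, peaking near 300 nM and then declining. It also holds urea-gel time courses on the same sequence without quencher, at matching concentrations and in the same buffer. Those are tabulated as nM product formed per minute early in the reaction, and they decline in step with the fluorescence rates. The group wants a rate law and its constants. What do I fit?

A peak followed by a decline suggests substrate inhibition. When would that reading mislead me? It would if the decline belonged to the beacon assay alone. These beacons can give lagging fluorescence and falling apparent rates from around 300 nM while gel rates hold steady, and in that case I would fit only the lower concentrations.

Here, though, the gel rates fall too, on DNA that carries no quencher. They are also in the right units. Fraction ligated would drop with ordinary saturation, but these are product amounts per minute, so the enzyme is making less sealed DNA when given more substrate. The independent evidence is already in the folder, and I have nothing further to run.

I'll keep the whole series and use nonlinear regression on the usual equation:

v = Vmax[S]/(Km + [S] + [S]²/Ki)

The high concentrations stay in because they carry most of the information about Ki. Then I'll divide Vmax by the enzyme concentration to get kcat, and send the group the substrate-inhibition rate law with Km, kcat, Ki and their confidence intervals.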